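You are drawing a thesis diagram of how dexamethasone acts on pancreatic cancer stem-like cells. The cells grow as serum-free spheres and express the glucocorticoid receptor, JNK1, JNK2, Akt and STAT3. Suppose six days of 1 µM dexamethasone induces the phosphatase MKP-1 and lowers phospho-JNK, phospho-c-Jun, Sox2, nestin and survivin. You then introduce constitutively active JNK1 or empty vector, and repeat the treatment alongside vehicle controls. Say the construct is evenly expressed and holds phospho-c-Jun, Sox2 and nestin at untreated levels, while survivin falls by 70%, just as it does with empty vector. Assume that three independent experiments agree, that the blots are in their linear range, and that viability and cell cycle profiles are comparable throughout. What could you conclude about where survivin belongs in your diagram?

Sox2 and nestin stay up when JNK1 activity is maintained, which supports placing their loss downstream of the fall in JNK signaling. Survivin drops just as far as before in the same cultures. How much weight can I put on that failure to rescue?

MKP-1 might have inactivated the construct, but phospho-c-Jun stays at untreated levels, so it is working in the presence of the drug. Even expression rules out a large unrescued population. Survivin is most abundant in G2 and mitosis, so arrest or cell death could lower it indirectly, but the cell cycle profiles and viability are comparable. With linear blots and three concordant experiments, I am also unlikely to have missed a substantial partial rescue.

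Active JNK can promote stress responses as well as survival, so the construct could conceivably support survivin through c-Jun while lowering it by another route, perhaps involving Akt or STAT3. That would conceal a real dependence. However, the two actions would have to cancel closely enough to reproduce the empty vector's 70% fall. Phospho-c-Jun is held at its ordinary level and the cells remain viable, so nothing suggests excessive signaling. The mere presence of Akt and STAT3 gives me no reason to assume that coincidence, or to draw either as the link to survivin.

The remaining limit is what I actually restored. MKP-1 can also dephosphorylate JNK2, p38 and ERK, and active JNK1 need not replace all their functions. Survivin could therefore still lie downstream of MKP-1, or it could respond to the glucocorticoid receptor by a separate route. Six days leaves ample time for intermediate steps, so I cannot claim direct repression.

Of those possibilities, JNK2 bears most directly on the drawing. What would I see if survivin depended on it? These cells express JNK2, dexamethasone lowers phospho-JNK, and my construct replaces only JNK1. Both kinases phosphorylate c-Jun, so that band could recover fully while JNK2 stayed off, and survivin would fall by the same 70%. That matches every result without requiring another pathway. It makes JNK2 a leading candidate, though an unproven one, and a branch that bypassed JNK would claim more than I know.

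I can conclude only that active JNK1 is insufficient to preserve survivin. I would draw JNK1 and JNK2 as separate nodes, put Sox2 and nestin beneath JNK1, and link JNK2 to survivin with a dashed arrow and a question mark. The legend would say that other routes remain possible.

To test that arrow, I would knock down each isoform separately, confirming that the other is spared, and see which one survivin follows. Knocking down MKP-1 during treatment would then show whether the drug's effect on survivin passes through the shared phosphatase.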